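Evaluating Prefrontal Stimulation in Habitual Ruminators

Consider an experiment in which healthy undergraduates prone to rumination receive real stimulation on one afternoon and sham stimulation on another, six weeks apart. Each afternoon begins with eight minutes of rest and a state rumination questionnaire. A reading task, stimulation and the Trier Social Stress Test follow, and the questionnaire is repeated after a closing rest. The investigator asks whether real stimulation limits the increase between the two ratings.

Simple subtraction can mislead on the second afternoon. Hardly anyone may show a reliable increase, and roughly a third may show a reliable decrease, although pulse and distress still rise. Because rumination can subside before the stressor, these decreases may conceal a response.

The investigator should therefore also administer the questionnaire immediately before stress, and assess change from both baselines at each visit before inferring failure or reversal. Giving each participant only one exposure is the safer design. The supporting evidence is narrow, so other populations require piloting of both exposures.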